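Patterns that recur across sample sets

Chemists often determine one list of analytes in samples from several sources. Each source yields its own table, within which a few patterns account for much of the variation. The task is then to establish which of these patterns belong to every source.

Standardize each table and fit one joint component model in which some loading columns are identical for all sources. Holding the total number of components fixed, increase the number of identical columns stepwise. Treat them as shared for as long as explained variance barely declines.

Avoid deciding from independent PCAs and a .95 congruence threshold. Each analysis follows its own noise, so exactly shared components commonly fall short, even after rotation for best agreement. A value near .89 gives little reason to reject sharing.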